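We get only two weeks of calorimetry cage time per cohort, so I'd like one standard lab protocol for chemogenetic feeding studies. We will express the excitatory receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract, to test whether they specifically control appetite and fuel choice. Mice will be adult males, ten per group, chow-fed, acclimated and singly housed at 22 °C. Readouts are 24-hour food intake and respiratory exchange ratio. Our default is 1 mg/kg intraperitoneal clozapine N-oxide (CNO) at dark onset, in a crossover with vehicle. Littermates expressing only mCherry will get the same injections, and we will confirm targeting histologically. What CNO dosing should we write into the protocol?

The familiar worry with 1 mg/kg CNO is conversion to clozapine, but your mCherry littermates get the same injections, so that's covered. Carryover is manageable too, since two weeks allows several days of washout. And dark onset puts the drug's strongest hours where most feeding happens.

What those controls can't tell us is what happens when we drive these particular neurons too hard. hM3Dq can respond to far less than 1 mg/kg, and the medial solitary nucleus feeds circuits for nausea, blood pressure, breathing and body temperature. Strong, synchronous activation could leave a mouse sick, still or cold, especially housed alone at 22 °C. That mouse would eat less, and its respiratory exchange ratio would fall as it burned fat. Meanwhile, the mCherry mice would look normal and the histology could be perfect. So you'd get exactly the result you hoped for, and neither readout would distinguish specific control from general physiological suppression.

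I don't know that this happens at 1 mg/kg, but nothing here excludes it. Could we just write down a tenth of that? It would be another guess, because the useful range depends on the neurons and on receptor expression. Finding that range doesn't need calorimetry cages, though, so it needn't cost any of your two weeks.

So I'd standardize a titration step for each new target and virus preparation. Before calorimetry, give vehicle and 0.01, 0.03, 0.1, 0.3 and 1 mg/kg in home cages at dark onset, about three days apart, stopping escalation at any adverse sign. Alongside intake, record temperature, movement, posture and breathing over the first few hours. Then run your crossover, in both groups, at the lowest dose that reduces feeding while leaving those normal. If no dose separates the two, don't interpret the effect as specific to appetite or fuel choice.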